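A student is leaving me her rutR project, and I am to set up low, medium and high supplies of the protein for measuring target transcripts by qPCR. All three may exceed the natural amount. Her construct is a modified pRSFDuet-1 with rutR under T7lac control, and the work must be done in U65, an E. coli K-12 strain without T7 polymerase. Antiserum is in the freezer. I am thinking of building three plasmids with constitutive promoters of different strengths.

One plasmid could spare me all three. I would have expected silence or a fixed leak, but her construct in U65 yields more RutR than the chromosome does, and IPTG sets how much.

First comes an immunoblot of cells grown with 0, 3, 10, 100 and 1000 µM IPTG, all collected at OD600 0.6. I will include empty-vector cells, which also show chromosomal RutR if their gene is intact, and correct for total protein. If three doses give suitably spaced levels, those become my conditions. Otherwise, I will build new plasmids.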